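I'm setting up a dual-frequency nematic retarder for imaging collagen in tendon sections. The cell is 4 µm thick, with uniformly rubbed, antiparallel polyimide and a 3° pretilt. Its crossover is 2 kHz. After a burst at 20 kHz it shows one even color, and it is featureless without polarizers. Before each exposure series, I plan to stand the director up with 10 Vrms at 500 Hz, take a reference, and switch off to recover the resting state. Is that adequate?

Your uniform rubbing and pretilt give the director one smooth resting configuration, and the featureless image agrees with that. Your plan is adequate.

Low-frequency drive becomes an unreliable reset when patterned anchoring supports a metastable network of disclinations, which can partly return after switch-off. That situation calls for a sweep through crossover to disrupt the lines. Your cell contains no such network, so drive it directly.

Apply 10 Vrms at 500 Hz with no DC offset. With the rubbing axis at 45° to crossed polarizers, wait for the transmitted intensity to level off, then take your reference. Expect some residual retardance, because thin layers at the surfaces remain nearly planar. Switch off and record how long the intensity takes to settle, and allow a comfortable margin beyond that time before imaging.

Run through this several times to confirm that the resting intensity repeats. Keep the temperature steady as well, since both birefringence and relaxation time depend on it, and calibrate at the wavelength you will use for the tendon.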